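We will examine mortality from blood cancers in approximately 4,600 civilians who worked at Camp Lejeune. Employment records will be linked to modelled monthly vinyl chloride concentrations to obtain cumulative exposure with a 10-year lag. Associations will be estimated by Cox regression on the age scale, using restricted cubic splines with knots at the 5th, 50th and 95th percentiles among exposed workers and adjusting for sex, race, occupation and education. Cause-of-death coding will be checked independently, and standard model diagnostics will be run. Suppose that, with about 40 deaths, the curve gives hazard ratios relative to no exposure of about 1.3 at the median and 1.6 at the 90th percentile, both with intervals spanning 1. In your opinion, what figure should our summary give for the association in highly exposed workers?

The high-exposure estimate comes from a spline, which raises the question of whether knot placement produced it. With three knots, however, the curve has only two degrees of freedom and can make just one broad bend. The knots are prespecified at conventional percentiles, and the 90th percentile lies inside the outer one. Reasonable alternative positions should move the estimate little compared with its sampling error: with about 40 deaths, the interval could easily run, very roughly, from half to double the estimate. Knot placement therefore gives no reason to choose another figure.

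The summary should give the hazard ratio of 1.6, with its 95% confidence interval, the corresponding cumulative exposure and the number of deaths. Suitable wording would be: "At the 90th percentile of cumulative vinyl chloride exposure, lagged 10 years, the adjusted hazard ratio for blood cancer mortality was 1.6 relative to no exposure. The estimate was imprecise and compatible with both no association and a substantial increase." The median estimate of 1.3 can accompany it, without claiming an established trend.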